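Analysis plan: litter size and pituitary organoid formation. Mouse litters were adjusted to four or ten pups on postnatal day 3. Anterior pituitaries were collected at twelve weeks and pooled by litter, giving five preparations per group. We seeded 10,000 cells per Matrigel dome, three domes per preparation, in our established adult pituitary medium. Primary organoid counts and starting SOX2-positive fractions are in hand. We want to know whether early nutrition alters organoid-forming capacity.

A hasty result would overstate precision by treating fifteen domes per group as fifteen independent observations. The litter is the experimental unit, so we will first average its three domes.

We also considered whether the medium could hide a difference. That problem arises when cells taken from neonates are compared with adult cells. The factor-rich adult recipe suppresses neonatal outgrowth, so both ages must also be grown in a reduced medium containing RSPO1, EGF, a p38 inhibitor and cholera toxin. Here, although the intervention began in pups, every gland was collected at twelve weeks. Both groups supplied adult cells to a medium developed for adult cells, and no additional medium is needed.

We will therefore analyze the existing counts as usual:

1. Express each litter's mean as organoids per cell seeded.
2. Compare groups with Welch's t-test, reporting the difference and its 95% confidence interval.
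3. Repeat using organoids ÷ (cells seeded × SOX2-positive fraction), to distinguish stem cell abundance from output per stem cell.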